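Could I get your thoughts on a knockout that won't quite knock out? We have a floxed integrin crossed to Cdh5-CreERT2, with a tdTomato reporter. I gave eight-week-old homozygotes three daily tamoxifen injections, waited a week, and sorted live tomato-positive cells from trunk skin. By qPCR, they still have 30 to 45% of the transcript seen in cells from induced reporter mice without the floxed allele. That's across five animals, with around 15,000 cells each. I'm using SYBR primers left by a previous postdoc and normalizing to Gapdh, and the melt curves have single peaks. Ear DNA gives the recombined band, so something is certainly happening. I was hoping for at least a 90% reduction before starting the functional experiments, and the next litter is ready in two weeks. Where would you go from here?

I'd find out where those primers bind before changing anything else. If they sit outside the floxed exons, they can amplify a shortened transcript from a fully deleted allele, with a perfect melt curve. Order a pair with one primer inside the deleted region and rerun your existing cDNA, adding a second reference such as Hprt and a no-RT control if RNA remains.

If the signal persists, incomplete deletion is next. The reporter recombines more readily than many floxed alleles, and the ear band only shows that some cells deleted. Measure the remaining intact allele by genomic qPCR on sorted cells, against uninduced floxed DNA. For the next litter, I'd give five daily doses at 75 to 100 mg/kg and wait two to three weeks, treating controls identically.

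Contaminating cells could also contribute if they express the integrin strongly, so add CD31-positive, CD45-negative and strict singlet gates. Tomato alone isn't enough in skin, where this driver can also label the CD31-negative perineurial cells around nerves.

Let protein decide whether you start the functional work. Stain for the surface integrin by flow, ideally in a spare induced mouse this week, checking that the epitope survives digestion in controls. Within the CD31-positive gate, separate negative and positive peaks indicate mosaic deletion, while a uniform partial drop suggests protein that needs longer to clear. If deletion stays mosaic after five doses, move to flox/null mice, which need only one recombination per cell.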